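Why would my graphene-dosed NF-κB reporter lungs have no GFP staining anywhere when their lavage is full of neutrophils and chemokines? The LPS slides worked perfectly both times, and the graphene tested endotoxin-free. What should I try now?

My best bet is sensitivity, though that's unproven for graphene. Mild sterile particles can inflame the lung yet leave GFP staining blank in every cell type. Your LPS slides show that the stain works, but only for a strong, widespread signal. These are the causes I'd consider, in order.

1. The signal is weak or patchy. Graphene deposits unevenly, so cut several levels and look around visible deposits. Tyramide amplification with far-red detection may help, using vehicle and non-reporter lungs to set background.

2. You missed the peak, particularly if you harvested at 24 h or later with a short-lived GFP. Neutrophils and chemokines can outlast the NF-κB pulse.

3. Lavage removed the responding cells. If you sectioned washed lungs, many graphene-laden macrophages ended up in the tube. Stain cytospins, and tie off one lobe before lavage next time.

4. Graphene is hiding the signal. It quenches nearby fluorescence and can obscure heavily loaded cells, though it wouldn't blank a whole section. Use a red chromogen, which stands out against black particles.

5. The response runs largely through other pathways, such as AP-1, or in cells where your reporter expresses poorly. I'd accept this only after excluding the others.

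Before using more mice, run qPCR for Gfp, Nfkbia and Cxcl1 on any frozen lung, alongside vehicle and LPS samples. Raised Gfp points to a detection problem. Raised Nfkbia with flat Gfp suggests an insensitive reporter. If all three are flat, you probably missed the peak, while Cxcl1 alone hints at another pathway or stabilised mRNA.

Then identify the responders by qPCR on purified cells, for which wild-type mice will do. Try about 4, 12 and 24 h, with four mice each plus vehicle and LPS controls. Separate digested lung into CD45-positive leukocytes and fibroblast-depleted CD45-negative epithelium, and purify lavage macrophages, since neutrophils can mimic their activation. Measure Cxcl1, Cxcl5, Tnf, Il1b and Nfkbia. Call a population responsive when several rise reproducibly over vehicle, regardless of GFP.

If you only have blocks, use RNAscope for Cxcl1 and Nfkbia with macrophage and epithelial markers, plus nuclear p65 on adjacent sections. That locates the responding cells without relying on GFP. Take a brightfield image of every field so you can match signal to deposits.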